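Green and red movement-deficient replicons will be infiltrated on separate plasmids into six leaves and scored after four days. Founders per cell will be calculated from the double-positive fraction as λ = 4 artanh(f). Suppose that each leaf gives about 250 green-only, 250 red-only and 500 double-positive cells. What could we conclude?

This conversion presets the colour share, and when a preset value is wrong, the fitted one shifts to compensate. With both replicons on one plasmid, founding can be so lopsided that λ is halved, and the double-positive fraction gives no warning.

That bias requires unequal shares, which would make one single-colour class larger than the other. Your supposed classes match, so estimating the share would return a half and leave λ unchanged. The ordinary formula applies.

1. Take f = 500/1,000 = 0.5.
2. Conclude that λ is about 2.2, or about 2.5 detectable founders per fluorescent cell.
3. Bootstrap whole leaves for the interval, and report the result as an average.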